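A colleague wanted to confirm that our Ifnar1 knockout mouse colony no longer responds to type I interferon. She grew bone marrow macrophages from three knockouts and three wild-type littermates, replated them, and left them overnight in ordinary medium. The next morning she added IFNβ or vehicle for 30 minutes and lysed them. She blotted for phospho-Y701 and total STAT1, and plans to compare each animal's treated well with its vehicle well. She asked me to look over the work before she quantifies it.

Her plan is sound, and she should go ahead.

When reviewing a blot like this, I first ask where the STAT1 came from. STAT1 overexpressed from a transiently transfected plasmid can become phosphorylated on Y701 without added interferon, even in cells lacking IFNAR1. That background shrinks the apparent induction and can make a knockout look competent. The evidence is limited, and other transfected systems stay quiet until stimulated, for reasons nobody has established. Anyone using such a plasmid therefore needs a pilot with untreated and receptor-knockout cells before trusting the band.

Her macrophages went from marrow to plate to stimulation with no construct introduced. All their STAT1 is endogenous, so this artifact cannot arise, and she has no expression level to titrate. The ordinary analysis applies:

1. Choose unsaturated exposures, and measure the phospho-Y701 and total STAT1 bands after subtracting local membrane background. Include the same STAT1 isoforms in every lane.
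2. Confirm that total STAT1 is detectable in each sample. Ifnar1 knockout cells often contain less of it, and an empty phospho lane is only informative if the protein is there.
3. Divide the phospho signal by total STAT1 for each lane.
4. For each mouse, divide the IFNβ ratio by the vehicle ratio. If the vehicle signal is too faint to measure, report the treated ratio and state that the baseline was undetectable, since dividing by noise gives an arbitrary number.
5. Plot the values by genotype, counting each animal as one replicate.

Wild-type macrophages should show induction well above one. Knockouts should stay near one or have no measurable phospho band in either well. If that is what she finds, she can conclude that the knockout cells fail to activate STAT1 in response to IFNβ, with no further experiment needed to exclude overexpression.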